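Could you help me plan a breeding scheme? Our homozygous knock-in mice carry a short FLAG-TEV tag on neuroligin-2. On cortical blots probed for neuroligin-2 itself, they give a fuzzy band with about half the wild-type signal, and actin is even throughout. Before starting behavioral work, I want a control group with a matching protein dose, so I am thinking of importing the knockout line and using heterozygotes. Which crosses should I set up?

First, cut the tag off in your lysates and measure again, because the breeding scheme depends on that deficit being real. Even a short tag can smear a band and make a normal amount of protein look low. Even actin cannot rule this out.

1. Lyse cortex from both genotypes without SDS, heat or cysteine-alkylating inhibitors.
2. Split each lysate into TEV and mock aliquots. Start with one part TEV to fifty parts protein by mass, at pH 8 with 1 mM DTT, for an hour at 30°C.
3. Extend digestion until the protein loses its FLAG signal and runs as one band near wild type.
4. Denature, run all four conditions together, and probe for neuroligin-2. TEV should leave wild-type signal unchanged.
5. Quantify whole band regions, normalize to loading, and divide the cleaved knock-in mean by the TEV-treated wild-type mean, with a confidence interval across mice.

If that ratio is about one and immunostaining agrees, intercross knock-in heterozygotes and use wild-type littermates as controls. If it stays near half, import the knockout and check that its heterozygotes actually match that level.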